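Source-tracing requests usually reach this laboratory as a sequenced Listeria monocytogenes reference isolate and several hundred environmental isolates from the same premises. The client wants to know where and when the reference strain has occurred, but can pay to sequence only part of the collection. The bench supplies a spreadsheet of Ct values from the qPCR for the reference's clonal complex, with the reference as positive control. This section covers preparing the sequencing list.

Negative results arise from unrelated isolates, but also from close relatives of the reference that have lost the marker.

1. Set each Ct cutoff just above the early true positives, using known positives and negatives at matched DNA input, because published cutoffs can admit cross-reactions.
2. Test negatives for other complexes, commonest first. Exclude only clear positives, since a missing marker does not establish identity.
3. Confirm the species of unassigned isolates and sequence them alongside selected target positives, because either group can contain matches.
4. Judge matches by genome-wide distance, since marker status can vary within a clone.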